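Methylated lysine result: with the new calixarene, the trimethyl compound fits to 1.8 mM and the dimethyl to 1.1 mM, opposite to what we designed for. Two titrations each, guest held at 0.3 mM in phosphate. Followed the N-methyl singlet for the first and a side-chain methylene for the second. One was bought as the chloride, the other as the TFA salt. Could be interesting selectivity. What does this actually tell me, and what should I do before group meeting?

It tells you that both bind at low millimolar strength, with no sign of the designed trimethyl preference. It doesn't yet establish a reversal, because 1.6-fold is only about 1.2 kJ/mol, and two protons on the same guest can give fitted Kd values further apart than that.

I would suspect the choice of signals first, especially if the methylene shift is small or nearly linear. Refit both using the N-methyl singlets, check each other resolved signal separately, then fit one shared Kd per guest. Compare confidence intervals and individual runs, and see whether the order survives dropping each signal in turn. Use the shared values unless large, saturating shifts disagree, in which case report those separately. You need about 8 mM host to reach 80% bound for the weaker guest, and stopping well short leaves Kd poorly defined.

Next come host concentration and pH, since an acidic host can overwhelm dilute phosphate. Repeat the pair with one pH-adjusted host stock, checked by quantitative NMR. The counterion is less likely to matter at 0.3 mM, but adding matching sodium TFA to the chloride sample tests that.

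If you have only one afternoon, titrate host into both guests in one tube and follow both methyl singlets. They then share the same free host, pH and counterions, so a competitive fit gives the affinity ratio directly. Take it close to saturation to define both limiting shifts.

At group meeting, show the curves, residuals and per-proton spread and say "similar affinities, expected selectivity not seen". If the reversal survives the refits and the competition experiment, it is worth pursuing.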